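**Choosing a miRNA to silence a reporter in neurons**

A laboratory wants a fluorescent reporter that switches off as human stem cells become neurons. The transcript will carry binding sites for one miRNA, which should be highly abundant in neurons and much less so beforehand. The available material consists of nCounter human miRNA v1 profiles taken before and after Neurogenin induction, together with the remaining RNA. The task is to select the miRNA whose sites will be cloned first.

The choice depends on an abundance ranking, and the strongest candidate may be absent from it. The v1 assay can leave miR-124 at background even when it dominates induced neurons. Sorting the counts then promotes a lesser species and exaggerates its share.

Before designing the construct, list the miRNAs expected from neuronal biology and inspect their unfiltered readings. Assay miR-124 and any other missing candidates by qPCR on the same RNA. Include two or more anchors, which are miRNAs measured reliably by both techniques. With counts normalized to the positive controls, calculate for each sample and anchor:

Estimated candidate counts = anchor counts × 2^(anchor Cq − candidate Cq).

Replace each failed reading with the average across anchors, marked as qPCR-derived. Rebuild the totals, shares and ranks for both cell states, and only then choose. Check that each anchor alone favors the same candidate, and examine its level before induction, since appreciable early expression could dim the reporter prematurely.

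These estimates are approximate unless calibrated with synthetic standards. The detection gap is also sparsely documented, but running synthetic miR-124 on the panel tests it directly.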